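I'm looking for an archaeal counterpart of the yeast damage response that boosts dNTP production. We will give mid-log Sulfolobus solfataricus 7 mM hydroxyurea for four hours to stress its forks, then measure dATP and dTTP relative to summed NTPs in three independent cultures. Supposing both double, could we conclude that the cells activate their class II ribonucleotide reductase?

You would be inferring a rate of production from a standing level, while interfering with removal. A reservoir can fill with no extra input if less is drawn from it.

In your cells, hydroxyurea slows the withdrawal of dNTPs into DNA and may spare the reductase. A doubling could therefore occur with no activation, and you might go hunting for a regulator that doesn't exist. Rises of two- to threefold in dATP, dGTP and dTTP relative to NTPs can occur in this organism, with dCTP falling as much as twofold. Lower consumption is a plausible, though untested, explanation.

Take passive accumulation as your starting expectation, and confirm it locally, since experience elsewhere is mixed. Add dCTP and dGTP, sample several doses and times, and measure viability and DNA content, watching for cells gathering in early S phase. Retain your ratios only if summed NTPs track intact cell number, and otherwise use amounts per intact cell. If most dNTPs rise, report evidence against general precursor starvation. To claim activation, measure the rate of dNTP synthesis itself.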